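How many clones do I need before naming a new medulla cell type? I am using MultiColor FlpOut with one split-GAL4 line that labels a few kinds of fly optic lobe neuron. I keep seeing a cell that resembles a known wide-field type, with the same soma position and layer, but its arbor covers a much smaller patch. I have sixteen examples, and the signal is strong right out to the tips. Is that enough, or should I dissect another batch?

Best answer: Another batch cannot settle this, because it would share the same driver. A split-GAL4 line can apparently stunt the arbors it labels, so you may be seeing the known type, shortened. Strong signal argues against overlooked branches but says nothing about normal growth. The evidence for this effect is limited and its cause untested, so check your own line.

Start with your existing images, including crowded ones. Divide arbor width by layer width for the other known types, and compare with those types in other lines. If several are small only in yours, suspect the line. Ragged, variable edges that ignore counterstained boundaries add suspicion.

Then look for your cell in an electron microscopy reconstruction, or with a driver that preferably shares neither hemidriver, keeping the reporter and protocol unchanged. Match by soma, tract and other arbors. Accept the small field if it recurs, but use the full extent if the same cell is wide there.

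Meanwhile, report a putative form from sixteen cells and one line, and model both sizes. Smallness alone should not define a type.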